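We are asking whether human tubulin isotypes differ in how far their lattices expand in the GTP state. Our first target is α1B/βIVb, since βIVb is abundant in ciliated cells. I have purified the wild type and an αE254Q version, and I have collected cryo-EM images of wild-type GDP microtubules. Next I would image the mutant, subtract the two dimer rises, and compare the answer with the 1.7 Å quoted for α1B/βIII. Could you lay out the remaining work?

That subtraction could make βIVb seem to expand half as much as βIII even if the isotypes were identical. The 1.7 Å value belongs to a mixture of 20% αE254Q and 80% αE254N. Pure Q gives only about 0.8 Å in βIII, and it also curves and grows and nucleates too fast. Your priority is therefore to make αE254N with βIVb and build a mixture in which Q is the minority. The best ratio may differ for your isotype.

1. Start from 2 µM Q plus 8 µM N in 1 mM GTP.
2. Image growth from seeds with about 40 nM fluorescent EB3, keeping total tubulin fixed. Cover 5–30% Q in small steps, and include pure Q, pure N and wild-type α1B/βIVb. Patchy EB3 suggests too little Q, while curved, discontinuous growth suggests too much.
3. Fit plus-end speed against Q fraction with a saturating exponential. Pick the fraction that reproduces wild-type speed with straight, evenly coated microtubules.
4. Vary the tubulin concentration C and fit v = (8 nm/13)(kon·C − koff). The on-rate should match your own wild type. For orientation, the βIII value is near 4 per µM per second at 30 °C.
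5. Test what you have not tuned. Follow turbidity at several concentrations, plot the inverse time to 10% of maximum against concentration, and compare the slope with wild type. Look also for wild-type persistence length and mostly 13 protofilaments in glycerol-free buffer.
6. Pellet the microtubules and measure their Q content by mass spectrometry against known mixtures.
7. Reconstruct undecorated, 13-protofilament microtubules without imposing symmetry, and subtract the GDP rise obtained in the same way. Omit EB3, which alters both rise and twist.

Present the outcome as a comparison between two tuned mimics, because no high-resolution structure of a native cap is available.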